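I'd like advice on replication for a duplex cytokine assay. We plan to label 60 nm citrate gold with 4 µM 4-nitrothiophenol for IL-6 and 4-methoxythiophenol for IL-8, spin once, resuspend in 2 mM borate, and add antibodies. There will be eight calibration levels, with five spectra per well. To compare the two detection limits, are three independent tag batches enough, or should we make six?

Before counting batches, notice that your two arms carry different coatings on particles that rely on surface charge to stay apart. Coatings that displace the charged layer can leave different amounts of repulsion, and hence different amounts of usable material. Replication cannot average away a loss that recurs in every preparation.

Your IL-8 tag is the vulnerable one. Methoxy-coated gold may look acceptable at first, but expect about four fifths of its absorbance to vanish after the spin. Six batches could agree on a poor detection limit that you would blame on the IL-8 antibody.

Although methoxy is polar, it donates electrons, and the stability of these tags goes with the Hammett constant rather than with hydrophilicity. Methoxy, at σp −0.27, aggregates the gold, as do hydroxy and amino. Nitro, at +0.78, withdraws electrons and preserves the negative charge.

Choose its partner from the other strongly positive substituents, and let spectral separation decide among them. I would use cyano (+0.66), whose 2225 cm⁻¹ band is far from nitro's at 1336 cm⁻¹. Make three fresh batches of each. After resuspension, require absorbance near 539 nm to match uncoated gold spun alongside, and look for a zeta potential close to its roughly −50 mV. Use the variation among passing batches to decide whether you need six.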